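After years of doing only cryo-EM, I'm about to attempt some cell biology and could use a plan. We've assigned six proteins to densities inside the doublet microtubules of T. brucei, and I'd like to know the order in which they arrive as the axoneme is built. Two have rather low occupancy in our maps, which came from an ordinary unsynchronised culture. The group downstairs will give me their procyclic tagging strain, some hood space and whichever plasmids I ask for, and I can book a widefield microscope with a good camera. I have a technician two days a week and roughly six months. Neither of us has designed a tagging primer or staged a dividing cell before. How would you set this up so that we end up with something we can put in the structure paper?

I'd tag each protein endogenously with mNeonGreen and use new flagellum length as your clock. Dividing cells carry an old flagellum as an internal standard, so you needn't synchronise.

Check TrypTag first, then ask downstairs for pPOT plasmids, their primer design tool and a supervised transfection. Primers carry about 80 bases of homology, and selection takes roughly two weeks. Tag both termini in separate lines unless your structure shows one is buried. C-terminal tagging can make a late protein look early, possibly by replacing the regulatory 3' UTR or disturbing interactions. Before calling a protein early, check its N-terminal line, which keeps that UTR, and settle disagreements with an antibody on untagged cells.

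Allow two months for lines, two for imaging and two for analysis and repeats. Image detergent-extracted cytoskeletons with DAPI and an axonemal antibody such as mAb25, checking against live cells. Kinetoplasts divide before nuclei, and the new flagellum has the more posterior base. Measure about 100 biflagellate cells per line across three cultures.

Plot tagged length and background-subtracted new-to-old intensity against new axoneme length. Early proteins should track the tip, while later ones trail it or fill in gradually. Your low-occupancy pair may arrive late, but could instead occupy only certain regions or doublets.

Those plots and a staged image gallery make the figure. Expect early and late groups rather than six resolved steps, and confirm the most important difference in a two-colour line. Use mScarlet-I for red, since slow-maturing original mScarlet can make an early protein look late.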